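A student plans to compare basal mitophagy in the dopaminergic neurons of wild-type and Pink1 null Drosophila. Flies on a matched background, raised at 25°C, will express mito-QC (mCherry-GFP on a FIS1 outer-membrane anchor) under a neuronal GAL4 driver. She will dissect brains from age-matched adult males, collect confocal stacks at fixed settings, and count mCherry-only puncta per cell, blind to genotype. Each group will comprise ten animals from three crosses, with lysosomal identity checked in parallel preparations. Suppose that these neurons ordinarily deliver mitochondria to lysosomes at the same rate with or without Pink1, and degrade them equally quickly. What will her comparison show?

Her comparison should show about the same number of mCherry-only puncta per dopaminergic neuron in both genotypes, with any difference falling within the variation among animals and crosses.

The reporter makes mitochondria fluoresce both red and green in the cytoplasm. When they reach an acidic lysosome, GFP is quenched while mCherry persists, leaving a red-only punctum. The number present at any moment depends on how fast these structures form and how long they last. If delivery and degradation are both unchanged by loss of Pink1, the steady-state count will be unchanged too.

One might wonder whether sustained expression of a foreign mitochondrial protein would stress the neurons enough to distort this result. To create a difference, it would have to affect turnover unequally, for example by causing enough damage to trigger Pink1-dependent clearance in the wild type. That is unlikely here. The fluorescent proteins face the cytosol from an outer-membrane anchor, so they do not pass through the inner-membrane import machinery or accumulate in the matrix, and they have little reason to depolarise mitochondria. Both groups also carry the same reporter and driver at the same age and temperature, so a modest expression burden would be shared. The neuronal driver also spares the flight muscles, which are particularly vulnerable in Pink1 mutants.

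She should therefore see red-only puncta in both groups, confirmed as lysosomal in her parallel preparations. Averaging cells within each fly gives ten values per genotype, from which she can report the difference and its confidence interval, allowing for the three crosses. A narrow interval around zero would support the conclusion that Pink1 is dispensable for basal mitophagy in these neurons at this age. Its role in clearing acutely damaged mitochondria is a separate question.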